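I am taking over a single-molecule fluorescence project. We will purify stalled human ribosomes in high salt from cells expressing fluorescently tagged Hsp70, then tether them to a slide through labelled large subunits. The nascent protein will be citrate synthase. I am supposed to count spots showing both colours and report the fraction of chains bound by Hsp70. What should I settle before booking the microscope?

Two-colour spots arise whenever Hsp70 sits anywhere on a tethered particle. Salt-washed human ribosomes bearing luciferase hold about one per five 60S, at short and long chain lengths alike, with crosslinks to ribosomal eL24. Whether washing creates that site or merely spares it, my microscope would score such binding as a hit.

I will image equally washed chain-free 60S first, then several chain lengths, and check subunit content and crosslink positions in bulk. Unvarying colocalization with contacts confined to the ribosome will go into my report as probably background.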